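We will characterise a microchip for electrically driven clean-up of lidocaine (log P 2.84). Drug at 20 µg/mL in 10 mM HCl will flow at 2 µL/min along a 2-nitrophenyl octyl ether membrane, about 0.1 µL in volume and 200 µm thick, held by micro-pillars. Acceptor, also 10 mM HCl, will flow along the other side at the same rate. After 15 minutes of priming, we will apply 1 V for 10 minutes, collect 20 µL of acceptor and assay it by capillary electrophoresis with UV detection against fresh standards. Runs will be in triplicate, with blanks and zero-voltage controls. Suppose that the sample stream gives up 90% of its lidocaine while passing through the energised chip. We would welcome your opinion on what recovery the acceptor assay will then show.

Over 10 minutes, 20 µL of sample brings 400 ng of lidocaine into the chip, and 90% removal means that 360 ng enters the membrane. Whether the assay finds all of this depends on how much stays there, which is a natural question for a drug with a log P of 2.84.

That value describes the neutral base, however. Lidocaine has a pKa near 7.9, so in 10 mM HCl, at about pH 2, it is almost entirely protonated and strongly favours water. The acidic acceptor keeps it charged, and the field drives it towards that side. The membrane is also tiny, at one two-hundredth of the collected volume. To retain even a tenth of the extracted drug, it would have to hold 360 µg/mL, or 18 times the feed concentration.

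Transit time gives a similar picture. If most of the applied volt falls across the membrane, the cation should cross 200 µm in roughly tens of seconds, against a 600-second collection. Only a few percent should still be in transit at the end, so retention should make little difference.

Because the two flows are equal, there is no enrichment or dilution to correct for. The acceptor should contain close to 18 µg/mL, or about 360 ng in 20 µL, giving a recovery near 90%, perhaps a few points lower because of the brief start-up lag.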